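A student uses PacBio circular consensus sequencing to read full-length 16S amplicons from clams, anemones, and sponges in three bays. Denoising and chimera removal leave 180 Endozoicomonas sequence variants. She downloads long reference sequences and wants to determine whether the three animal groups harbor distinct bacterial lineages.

**1. The usual approach puts every variant into one tree. Why can that mislead?**

Each read, like a clone, represents one gene copy. Endozoicomonas can carry divergent copies, so even perfectly accurate reads can scatter one symbiont across several clades.

**2. What should she do first?**

She should align variants and references with individual copies from complete genomes, then identify recurring blocks that distinguish copies within strains. Using these, she types every variant and reference, withholds ambiguous ones, and realigns each abundant type separately with outgroups. Perhaps a third will lie outside the dominant type, though she must count this per host.

**3. Which clades can then support host specificity?**

Only those shared by parsimony, maximum-likelihood, and converged Bayesian trees qualify. She can measure disagreement between two fully resolved trees with n tips by dividing the splits found in only one by 2(n − 3). This can reach about two-thirds despite filtering. Even unanimous clades may reflect shared bias, and separating symbionts of closely related hosts may require genomes.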